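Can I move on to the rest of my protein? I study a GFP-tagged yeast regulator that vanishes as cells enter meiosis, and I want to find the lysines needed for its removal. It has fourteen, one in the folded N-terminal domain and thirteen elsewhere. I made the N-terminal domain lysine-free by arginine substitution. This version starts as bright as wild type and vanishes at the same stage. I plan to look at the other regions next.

Yes, move on. Normal disappearance can mislead when a domain carries many substitutions, because some may cancel the stabilizing effect of another, perhaps by disturbing the fold. You would then need to retest sites individually. Your domain has only one lysine, so you have already made the individual test, and there were no additional substitutions to hide its effect. That lysine is not required for removal, although it could act redundantly with others. Turn to the remaining thirteen, starting with any known to be ubiquitinated.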